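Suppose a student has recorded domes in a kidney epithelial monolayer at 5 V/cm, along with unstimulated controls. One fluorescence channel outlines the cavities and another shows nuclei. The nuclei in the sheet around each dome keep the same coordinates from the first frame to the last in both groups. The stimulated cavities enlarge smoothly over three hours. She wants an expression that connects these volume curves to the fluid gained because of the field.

Begin with conservation of volume. If J is net inward transport and L is escape through leaks, then dV/dt = J − L.

When a field drives the surrounding sheet to migrate, it probably disrupts the dome's rim and adds a loss M, giving dV/dt = J − L − M. A large M makes volume fall even though J is positive. In that situation, one must stall migration, for example by partial PI3K inhibition, and analyze only stationary regions.

Here the neighboring nuclei stay put throughout. There is no migration to produce M, so an inhibitor has nothing to remove, and she can use the volumes directly.

Integrating and dividing by the baseline volume V₀ gives V(t)/V₀ − 1 = (1/V₀)∫(J − L)dt. The left side is thus the fractional net fluid gain. Controls supply the gain that occurs without stimulation, so the field's contribution is:

Δ(t) = mean[V(t)/V₀] in the field − mean[V(t)/V₀] in controls.

A positive Δ means that the field promotes net filling. It measures fluid retained, since volume alone cannot separate pumping from ordinary leakage.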